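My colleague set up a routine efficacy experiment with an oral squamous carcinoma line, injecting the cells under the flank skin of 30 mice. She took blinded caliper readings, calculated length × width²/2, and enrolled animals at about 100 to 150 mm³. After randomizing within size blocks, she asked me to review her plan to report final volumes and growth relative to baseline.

Her plan is reasonable. The question I ask about a starting volume of this size is what lay between the caliper jaws. When an oral cancer line is implanted in the cheek, the young tumor is buried in muscle, and normal tissue can account for nearly all of a 100 mm³ reading. Enrollment and growth ratios then become unreliable, and the experiment needs imaged baselines or allocation on a fixed day without ratios.

These tumors are under the skin of the flank. At this size they form distinct nodules whose edges she can feel and bracket, with no cheek muscle in the measurement. The oral origin of the cells does not change that.

I told her to keep her groups and continue with calipers. She should use the same technique at every visit, stay blind to treatment, and divide each mouse's later volume by its enrollment volume as planned. She can report those ratios beside the final volumes, and she has no reason to add scans.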